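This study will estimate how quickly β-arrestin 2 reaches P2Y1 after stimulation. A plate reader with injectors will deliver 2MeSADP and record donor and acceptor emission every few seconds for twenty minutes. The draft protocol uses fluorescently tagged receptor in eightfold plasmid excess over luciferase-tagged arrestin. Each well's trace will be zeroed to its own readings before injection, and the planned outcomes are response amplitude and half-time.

Zeroed traces could falsely suggest no recruitment, because abundant, spontaneously active P2Y1 can bind arrestin before injection. We will therefore first vary receptor plasmid from 1 to 1,000 ng against 100 ng arrestin plasmid, keeping total DNA constant. Each level will receive vehicle, 10 µM 2MeSADP or 10 µM MRS2500, an inverse agonist. Levels whose unzeroed acceptor/donor ratios are high, fall with MRS2500 and barely rise with agonist will be rejected. Because the optimum is not established, kinetics will be fitted at whichever level gives the greatest repeatable rise over vehicle.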